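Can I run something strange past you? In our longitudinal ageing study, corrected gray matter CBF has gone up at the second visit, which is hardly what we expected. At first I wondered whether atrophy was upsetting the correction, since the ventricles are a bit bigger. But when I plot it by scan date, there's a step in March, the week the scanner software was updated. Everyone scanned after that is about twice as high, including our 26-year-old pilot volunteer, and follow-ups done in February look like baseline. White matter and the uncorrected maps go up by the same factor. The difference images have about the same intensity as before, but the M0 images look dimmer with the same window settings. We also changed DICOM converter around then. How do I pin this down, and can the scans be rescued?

Your M0 is almost certainly scaled down by about half, which doubles CBF everywhere, and the scans are very likely recoverable. Atrophy wouldn't produce that step. The question is whether the converter or the scanner did it.

1. Test the converter first. Run one pre-March and one post-March DICOM set through both versions. If M0 intensity follows the converter, check its handling of rescale slope and intercept, including the private scale slope on Philips. Then reconvert everything with one version that handles them correctly.
2. If it follows scan date, compare the M0 headers for scaling, receiver gain, TR, TE and background suppression. A gain or reconstruction factor can simply be undone, and a shorter TR needs a T1 recovery correction. Ask the vendor what changed.
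3. Divide the pilot volunteer's new M0 by their registered old one. A flat ratio near 0.5 means pure scaling, whereas tissue contrast points to changed timing or suppression.

Use the factor from the headers or vendor, since forcing the visits to match would erase real ageing effects. Afterwards, confirm that the March step has gone.

If the new M0 images prove unusable, calibrate from the control images, provided they aren't background suppressed, or analyze CBF relative to the global mean. Meanwhile, secure the original DICOMs before the scanner or archive purges them.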